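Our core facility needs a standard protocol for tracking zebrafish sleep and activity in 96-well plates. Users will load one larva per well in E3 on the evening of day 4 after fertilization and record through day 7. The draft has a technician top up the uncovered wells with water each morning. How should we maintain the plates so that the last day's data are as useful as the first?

Seal the plates with optical adhesive film and skip refills. Evaporation concentrates salts in open wells and each refill dilutes them, so topping up creates daily swings. These probably explain why larvae in refilled wells behave less robustly and fade sooner than sealed larvae, which show no noticeable harm through day 7. Sealing traps bubbles, so load extras and exclude affected wells. To establish whether your facility gains, record one clutch split between sealed and refilled wells for the full duration, comparing survival, final-day activity and day/night contrast. Make sealing standard if it does at least as well with affordable well losses.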